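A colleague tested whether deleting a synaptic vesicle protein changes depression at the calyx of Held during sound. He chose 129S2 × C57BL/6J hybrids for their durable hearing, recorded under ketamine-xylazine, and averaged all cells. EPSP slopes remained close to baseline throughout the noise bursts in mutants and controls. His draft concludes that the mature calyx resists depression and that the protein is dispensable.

Both conclusions may mistake an already depressed synapse for a resistant one. These hybrids have roughly double the spontaneous firing of C57BL/6J, which probably depletes the terminal before sound begins and would conceal a mutant effect. He should repeat the experiment in pure C57BL/6J littermates at 30–60 days, measure each cell's spontaneous rate, and compare genotypes separately below and above 20 Hz. The quiet cells provide the real test. Support for the strain difference is limited, so he should first confirm that quiet controls decline to about 60% of baseline.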